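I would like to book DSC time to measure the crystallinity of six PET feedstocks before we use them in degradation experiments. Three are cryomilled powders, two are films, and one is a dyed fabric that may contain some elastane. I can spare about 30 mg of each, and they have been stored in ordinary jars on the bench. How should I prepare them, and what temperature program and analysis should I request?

Request a heat, cool, heat run from 0 to 290 °C at 10 °C/min under nitrogen at about 50 mL/min. The first heating gives your feedstock's crystallinity, since melting erases its history. Allow about 90 minutes per run, or 18 hours for duplicates. First heats alone will do if time is tight.

Dry the samples for a day or two in a vacuum desiccator at room temperature, as hot drying can alter crystallinity. Weigh 5 to 8 mg to 0.01 mg into aluminium pans with pierced, crimped lids. Spread powders evenly, punch films to lie flat, and snip and press down the fabric.

Ask for the glass transition, cold crystallization and melting temperatures, both enthalpies, and raw curves, with consistent baselines. Percent crystallinity is the melting enthalpy minus the magnitude of the cold crystallization enthalpy, divided by 140 J/g and multiplied by 100. Differences of two or three points may just be integration uncertainty.

Tell the operator about the dye and possible elastane, and run the fabric last, ideally after TGA on a spare piece, because elastane can start decomposing near PET's melting range. Divide its result by the PET mass fraction if known, or report it as apparent crystallinity. ATR-FTIR may confirm elastane, but can miss it in yarn cores.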